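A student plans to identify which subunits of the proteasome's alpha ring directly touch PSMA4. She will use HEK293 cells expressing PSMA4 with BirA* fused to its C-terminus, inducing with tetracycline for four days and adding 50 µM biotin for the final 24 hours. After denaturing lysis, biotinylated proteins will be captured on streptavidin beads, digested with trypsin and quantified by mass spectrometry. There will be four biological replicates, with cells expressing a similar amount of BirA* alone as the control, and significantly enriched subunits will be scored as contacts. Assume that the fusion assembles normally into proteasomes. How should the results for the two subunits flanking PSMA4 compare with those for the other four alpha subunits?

BirA* labels by releasing biotinyl-AMP, which diffuses and reacts with accessible lysines within roughly 10 nm. A protein need not touch the bait to be labelled. The whole alpha ring is only about 12 nm across, and the ligase is itself several nanometres wide and flexibly attached, so most or all of the ring is within reach. Over 24 hours, even slowly labelled sites accumulate biotin.

Denaturing lysis prevents unlabelled subunits from being carried along with labelled ones, but cannot show which were touching. Likewise, the free BirA* control removes general background, leaving genuine proximity anywhere in the particle as enrichment. The flanking subunits, PSMA2 and PSMA7, might be labelled more strongly, but exposed lysines and ligase orientation could easily override that trend.

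The two flanking subunits and most or all of the other four should therefore be significantly enriched, with no reliable separation between them. Her scoring rule would report false contacts, and identifying the true ones requires structural data or short-range crosslinking with mass spectrometry.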